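Does a weak antibody signal mean that there is little protein? Consider clumps of huntingtin, the protein involved in Huntington's disease. One antibody draws only their rims, while another fills them. Antibodies evidently can enter, so the first one's site is probably less available inside.

Now consider ApoE, a lipid carrier. One antibody detects it poorly on blots until its sialic acid sugars are removed, possibly because they shield the site. In both examples, the signal depends on the state of one particular binding site.

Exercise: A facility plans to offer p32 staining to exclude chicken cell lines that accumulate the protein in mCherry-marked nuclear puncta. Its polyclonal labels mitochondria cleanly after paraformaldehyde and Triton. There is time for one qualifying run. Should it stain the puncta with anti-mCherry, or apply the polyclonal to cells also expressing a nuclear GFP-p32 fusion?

Solution: Lines will pass on the strength of a blank, from a structure where the target has never been shown to be detectable. A site can be obscured even when its neighbours are reachable. Anti-mCherry could behave like the antibody that fills the clump, while the polyclonal behaves like the one that draws the rim. Unsuitable lines would then pass. Unlike ApoE, p32 offers no known covering to digest away.

Choose the fusion. An antibody can recognise p32 in mitochondria, nucleoplasm and cytoplasmic clumps but miss nuclear puncta, possibly through masking, so that antibody itself needs testing. Place GFP before p32 lacking roughly 75 N-terminal residues, which removes mitochondrial targeting, and use the service's exact protocol with a far-red secondary. Approve the assay only if GFP enters the marked puncta and antibody enrichment follows it.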